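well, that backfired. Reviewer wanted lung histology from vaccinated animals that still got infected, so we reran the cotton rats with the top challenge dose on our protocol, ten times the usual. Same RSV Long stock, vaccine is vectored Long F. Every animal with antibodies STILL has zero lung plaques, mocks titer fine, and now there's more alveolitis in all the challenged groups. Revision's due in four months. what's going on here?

Most likely your challenge matches the vaccine too well, and the extra alveolitis comes from the inoculum. Against a matched strain, almost any cotton rat that seroconverts has protected lungs, and tenfold more virus rarely overcomes that. You also delivered ten times the viral antigen, cell debris and serum protein. Since the mocks worsened too, this doesn't itself suggest enhancement, provided the vaccinated animals aren't worse than their concurrent mocks.

Switch to a subgroup B strain, such as B Wash 18537 at the ordinary 10^5 PFU, and lower the vaccine dose until about three quarters seroconvert. You need both, because marginal responders still resist matched virus and higher doses cross-protect. For Ad26 prefusion F, that's roughly 2×10^5 to 6×10^5 particles with challenge at seven weeks, but your vector and timing may shift it.

You probably have time for only one run, so give a single immunization across a wide range in threefold steps, as tenfold steps can miss the window. Bleed around day 21, challenge the groups nearest that threshold on day 28 and take lungs five days later, with titers and blinded histology from each animal. Allow about 25 per dose, since half or fewer may be both seropositive and infected. Include full dose, empty vector, formalin-inactivated RSV, prior infection and unchallenged groups, plus animals given uninfected cell preparation to check the inoculum background. Count binding or neutralizing antibody as seropositive, and analyze infected responders separately from protected animals and infected nonresponders, who won't answer the reviewer.

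Meanwhile, have both studies scored together blind, and run RT-qPCR on any frozen lung. Antibody in a homogenate can neutralize virus during processing, so zero plaques can overstate protection. Spiking vaccinated and naive lung homogenates with a known amount of virus will test that. Residual inoculum can also give a PCR signal, so report RNA separately and look for viral antigen in airway epithelium on your existing blocks. Convincing staining could give you the infected animals you need already.

Order animals and a B stock titered in cotton rats, and file any amendment now. Allowing a month for setup, five weeks in life and a month for histology leaves roughly a month to write. Waiting for immunity to wane would take too long. Send the editor the plan as well, and ask whether, if breakthrough remains rare, histology across the dose range with cytokines and a working positive control would suffice.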